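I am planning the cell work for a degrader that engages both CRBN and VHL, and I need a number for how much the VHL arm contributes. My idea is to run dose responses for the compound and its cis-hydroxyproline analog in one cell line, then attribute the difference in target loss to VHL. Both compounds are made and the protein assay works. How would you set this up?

Make the main comparison between wild-type and matched VHL-knockout cells, dosing both with the intact degrader. Report the fold change in DC50 and the change in maximal degradation rate.

Your subtraction assumes equal intracellular exposure. Flipping that stereocenter can raise exposure enough for the surviving CRBN arm to close the gap, giving you zero even when VHL matters greatly.

Before interpreting the analog, obtain CRBN engagement IC50s for both molecules in live and lysed cells at times spanning your endpoint. Comparable binding after lysis, with stronger live-cell engagement by the analog, suggests that it has an exposure advantage.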